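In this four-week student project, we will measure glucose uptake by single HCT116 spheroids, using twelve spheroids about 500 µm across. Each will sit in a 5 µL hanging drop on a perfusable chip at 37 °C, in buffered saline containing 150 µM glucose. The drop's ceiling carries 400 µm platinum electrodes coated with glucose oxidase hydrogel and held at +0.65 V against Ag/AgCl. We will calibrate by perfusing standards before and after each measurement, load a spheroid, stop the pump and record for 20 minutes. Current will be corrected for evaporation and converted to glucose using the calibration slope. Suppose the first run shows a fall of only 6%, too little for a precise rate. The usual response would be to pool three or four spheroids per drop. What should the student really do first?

The drop holds 750 pmol of glucose, so a 6% fall implies that 45 pmol disappeared. Pooling makes sense if uptake really is that small, but it gives up the single-spheroid measurement and turns twelve replicates into three or four. I want to know first whether the current reflects the glucose.

Could evaporation hide the fall? It concentrates the drop, but that is already corrected, and sensor drift should show in the bracketing calibrations. The sensor consumes glucose too, but that would enlarge the fall. Could diffusion be limiting? With a typical diffusion coefficient of 0.0009 mm²/s, a perfectly absorbing sphere of this size would clear about 0.17 µL a minute, or roughly 3% of the drop. Sitting at the bottom reduces that and delays the response at the ceiling, but I doubt that transport alone imposes a limit of 6% in 20 minutes.

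What I cannot dismiss is that calibration happens under flow and measurement happens without it. The electrode detects hydrogen peroxide, and captures only part of what the enzyme makes. Perfusion washes the rest away. In a stationary 5 µL drop, it can accumulate and return to the platinum, adding current while glucose falls. That could mask substantial uptake, and both perfused calibrations would still look fine. Stopping the flow also reduces glucose delivery to the hydrogel, which pushes the current the other way, so I cannot predict the net error. Pooling would leave both effects in place, whereas empty drops would expose them in an afternoon.

I would have the student first run the identical 20-minute stopped-flow recording with 150 µM glucose and no spheroid, with and without catalase in the saline to destroy escaped peroxide, calibrating in each solution. If catalase removes an upward drift, single spheroids should be rerun with it and read against the matching blank. If both blanks are flat, the small fall is probably real, and a longer recording comes next. I am confident this check belongs before pooling, though peroxide masking is only a suspicion until those traces are in.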